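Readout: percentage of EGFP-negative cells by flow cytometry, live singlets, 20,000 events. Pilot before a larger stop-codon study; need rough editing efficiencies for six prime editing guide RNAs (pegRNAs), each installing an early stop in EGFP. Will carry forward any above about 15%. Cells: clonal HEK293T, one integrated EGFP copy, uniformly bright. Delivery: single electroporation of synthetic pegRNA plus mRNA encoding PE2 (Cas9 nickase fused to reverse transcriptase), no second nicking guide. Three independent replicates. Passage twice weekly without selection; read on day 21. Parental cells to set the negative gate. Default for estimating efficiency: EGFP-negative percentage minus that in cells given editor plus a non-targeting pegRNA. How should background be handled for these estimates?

The subtraction works if the control captures the ways cells become EGFP-negative without the intended edit. The most obvious is transgene silencing or loss over three weeks without selection. The non-targeting cells share the clone, electroporation, editor and culture time, so they should show that background too, along with any stray dim events.

What they cannot capture is disruption caused by nicking EGFP itself, since indels would also extinguish fluorescence. However, PE2 without a second nicking guide makes a single nick, which is usually repaired faithfully. Indels are expected at around a percent or a few, too little to make a poor guide look convincingly above 15%. Reduced transcription from editor binding is also missing from the control, but the mRNA, pegRNA and editor should be gone long before day 21.

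Residual EGFP could cause the opposite error by hiding edited cells, but three weeks of division will dilute it far below detection. With one integrated copy, a single early stop should make a cell dark, and the uniformly bright clone should separate cleanly from the parental gate. Any growth advantage from losing EGFP should be small for a rough screen.

That leaves the arithmetic. Cells that would have gone dark anyway can also be edited, so subtraction slightly underestimates efficiency. Even with 5% background, a true 15% would read as about 14.3%, which is immaterial against an approximate cutoff. Counting error at 20,000 events is only about a quarter of a percentage point, and the three replicates will show variation in delivery.

The default is adequate for this pilot. Subtract the matched non-targeting percentage in each replicate, average the differences, and carry forward the guides above about 15% as planned.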